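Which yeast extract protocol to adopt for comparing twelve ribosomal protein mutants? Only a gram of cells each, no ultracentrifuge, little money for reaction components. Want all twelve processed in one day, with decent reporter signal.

I'd use glass bead lysis to make a small-scale S30 extract, programmed with capped, polyadenylated luciferase mRNA. It needs only a vortexer and refrigerated centrifuges, and twelve strains fit into a day if you harvest at matched mid-log density and freeze the washed pellets beforehand.

Resuspend each gram in 1 to 1.5 mL of 30 mM HEPES pH 7.4, 100 mM potassium acetate, 2 mM magnesium acetate, 2 mM DTT and 0.5 mM PMSF. Add about 5 g of cold 0.5 mm beads and shake or vortex for five one-minute bursts, icing between. Clear twice for ten minutes at 30,000 g, or top microfuge speed. Desalt through homemade Sephadex G-25 spin columns to remove small inhibitors, then flash freeze aliquots. Skip nuclease treatment, which often costs activity.

Run 10 to 15 µL reactions containing half extract, about 100 ng mRNA, 1 mM ATP, 0.1 mM GTP, amino acids, 25 mM creatine phosphate and creatine kinase, for an hour at 25 °C. At this scale, reagents cost little. If bead extracts are weak, grinding under liquid nitrogen is gentler, though slower.

To save columns and kinase, first try wild type with 20 mM fructose-1,6-bisphosphate as the energy source. Skip desalting for this, since it probably removes small molecules that glycolysis needs. This can beat creatine phosphate in Pichia but may not in Saccharomyces. Switch if the signal is comparable, and recheck weak mutants with creatine phosphate in case their glycolysis differs.

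Match extracts by A260, and prepare wild type first and last to reveal handling drift. Test a few magnesium concentrations, since ribosomal mutants may shift the optimum, and confirm differences with independent extracts.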